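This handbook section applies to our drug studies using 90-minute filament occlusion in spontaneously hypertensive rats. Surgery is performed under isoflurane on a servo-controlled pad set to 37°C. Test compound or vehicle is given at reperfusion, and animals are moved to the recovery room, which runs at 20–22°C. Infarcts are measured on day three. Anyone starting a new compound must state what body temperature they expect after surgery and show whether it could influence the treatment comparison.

1. Plan for cooling in every unwarmed group. Expect a drop of 2–3°C, to around 34.5°C some 45 minutes after waking, followed by a gradual return over a few hours. Anesthesia increases skin heat loss and suppresses heat production, and prompt waking does not mean that regulation has recovered. Vehicle animals are affected too.

2. Leave fever out of the prediction unless our own records support it. It can occur with hypothalamic ischemia, which depends on filament design and occlusion duration. This strain may stay at only 37–38°C after occlusion even with warming.

3. Pilot the recovery conditions in sham and stroke rats, with implanted loggers sampling about every five minutes. The expected dip is inferred from animals without stroke and needs checking here. Rectal measurements starting at two hours can miss it entirely.

4. Record air temperature next to the cages. Once a rat leaves the pad, its surroundings strongly influence how far it cools. Repeat the pilot if the room, strain or anesthetic changes.

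5. Position every cage half over a 37°C mat for about six hours, starting as soon as the rat leaves the pad. This supplies heat through the vulnerable period while allowing the animal to move away from it.

6. Calculate each rat's minimum, time to minimum and time below 36°C, and compare these across treatments. Use individual traces, because averaging troughs that occur at different times makes them look shallower. Inspect absolute temperatures as well, since well-matched groups can all be hypothermic.

7. Continue logging through 24 hours and extend warming where necessary. Occasional animals fall below 35°C after the mat is removed.

8. Accept a drug benefit only after confirming it under measured normothermia. Cooling protects the brain and may enhance a compound's action even when all groups cool equally, although this has not been shown to explain conflicting drug results.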